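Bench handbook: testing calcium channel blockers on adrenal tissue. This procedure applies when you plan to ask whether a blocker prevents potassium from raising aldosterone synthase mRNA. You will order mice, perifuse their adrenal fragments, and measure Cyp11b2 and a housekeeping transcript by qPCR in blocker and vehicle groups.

1. Order eight-week-old C57BL/6 females. Their fragments roughly double Cyp11b2 at 5 mM K+. Males spare you estrous variation, but their fragments give no detectable induction at that concentration.
2. Feed a diet below 0.02% potassium overnight. This belongs to the working procedure, although its necessity is unproven.
3. Trim and quarter both adrenals, keeping them separate. One stays at 3 mM throughout to supply that mouse's baseline.
4. Equilibrate for 30 minutes in carbogen-gassed 3 mM medium at 37°C and 0.15 mL/min, so the tissue settles.
5. Apply blocker or vehicle for 60 minutes, then raise the test gland to 5 mM for 90 minutes without withdrawing treatment. Give another group 10 nM tacrolimus, which abolishes induction and shows what full inhibition looks like.
6. Express each stimulated gland against its partner as 2^(−ΔΔCt). Expect only about one cycle of induction, so check six mice per group against your variability.
7. Run all this without inhibitors first, because blockade is meaningless without a response. Troubleshoot a flat pilot, and start blocker experiments once your females show induction.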